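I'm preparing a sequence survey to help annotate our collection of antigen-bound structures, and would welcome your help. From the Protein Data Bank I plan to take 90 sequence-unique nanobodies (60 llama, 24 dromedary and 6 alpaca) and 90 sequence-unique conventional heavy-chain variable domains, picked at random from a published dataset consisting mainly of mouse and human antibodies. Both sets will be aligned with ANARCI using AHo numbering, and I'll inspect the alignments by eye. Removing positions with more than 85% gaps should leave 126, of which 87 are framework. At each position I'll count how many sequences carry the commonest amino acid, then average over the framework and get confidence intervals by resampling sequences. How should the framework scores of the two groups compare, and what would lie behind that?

Your score mostly reflects how varied the starting germline genes are, with somatic mutation adding a smaller amount of framework variation. Llama, dromedary and alpaca nanobodies come largely from closely related V genes resembling the human VH3 family. Your conventional set will draw on several VH families in both mouse and human, and different families can disagree at roughly a quarter to nearly half of their framework positions. Both groups will retain the structural core, including the disulfide cysteines and the central tryptophan, so the gap will arise at the more tolerant sites.

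The uneven species mix deserves a thought, since two thirds of the nanobodies are from llamas. For that to create the result, camelid frameworks would have to differ between species about as much as conventional VH families do. They are much more alike than that, so rebalancing the three species should move the score only slightly. The characteristic nanobody substitutions in framework 2, on the face that would otherwise meet a light chain, do vary somewhat, but they involve only about four of your 87 positions.

With 90 sequences in each group and the same aligned positions, the counts are directly comparable. Resampling whole sequences is also appropriate because it preserves the correlations between positions inherited from the same germline gene.

I would expect the nanobody framework to be clearly more conserved. As rough estimates, the commonest residue might occur in 75–80 of 90 nanobodies at an average position, against 60–68 of 90 conventional domains, with well-separated confidence intervals. The main explanation is that the nanobodies come from one narrow gene family in closely related animals, while the conventional domains pool several families from two distant species.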